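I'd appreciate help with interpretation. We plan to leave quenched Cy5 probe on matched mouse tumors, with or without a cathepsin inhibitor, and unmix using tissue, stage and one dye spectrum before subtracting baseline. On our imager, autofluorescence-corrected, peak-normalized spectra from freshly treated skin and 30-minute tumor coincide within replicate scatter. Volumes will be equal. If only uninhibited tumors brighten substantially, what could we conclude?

Unwashed preparations always make me ask whether leftover reagent is being read as product. Intact probe does glow, and when its spectrum is shifted, a one-dye library counts as activation light that could have been separated. In that case you would fit intact probe from skin and activated probe from tumor as two components.

That requires a difference in spectral shape, though, and your two references coincide. A second component would merely trade weight erratically with the first. One spectrum, baseline subtraction and an inhibitor control are the appropriate method here, and pooling should affect your matched groups alike.

Go ahead as planned. If the difference holds across animals, you can conclude that the inhibitor-sensitive part of the rise reflects cathepsin-dependent activation, and report it as the difference between the two baseline-subtracted curves.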